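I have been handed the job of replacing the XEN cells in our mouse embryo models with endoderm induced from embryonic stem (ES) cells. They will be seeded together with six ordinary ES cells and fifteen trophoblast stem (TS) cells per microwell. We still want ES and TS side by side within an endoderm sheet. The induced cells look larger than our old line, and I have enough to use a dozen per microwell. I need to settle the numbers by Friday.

My instinct is to use the full dozen, but I should first ask where they will stick. Ordinary XEN cells grip ES harder than TS cells do. TS gets its place because a handful of XEN cells cannot cover the ES cluster. Double the handful and ES can be walled in, probably for good, since little sorting happens after the first day.

I cannot assume that induced cells behave alike. I will pair each cell type with the other two for an hour and compare contact angles. If endoderm–ES angles exceed ES–TS angles, I have the same competition, and bigger cells might close the surface at an even lower count.

So I will seed two, four, six and twelve, leaving ES and TS alone, and stain all three populations on days 1 and 3. I want exposed ES early on, then an ES–TS junction with endoderm around both. A neat shell around just ES counts as a failure.

Support for this is modest and results elsewhere are mixed, so I will repeat the series before recommending a number.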